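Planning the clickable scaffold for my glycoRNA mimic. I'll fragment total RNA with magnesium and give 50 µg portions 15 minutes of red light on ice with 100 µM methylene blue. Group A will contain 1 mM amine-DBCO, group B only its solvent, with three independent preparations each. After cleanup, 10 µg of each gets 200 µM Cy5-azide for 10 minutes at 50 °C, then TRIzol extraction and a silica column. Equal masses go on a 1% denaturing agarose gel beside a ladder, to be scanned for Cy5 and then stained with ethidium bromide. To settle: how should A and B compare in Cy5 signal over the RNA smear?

I start with what would attach Cy5 to the RNA. Illuminated methylene blue makes singlet oxygen, which oxidises guanine to intermediates that primary amines can trap. Both groups will be oxidised, but only A can acquire DBCO and react with the azide without copper.

Could free Cy5-azide simply cling to the RNA and imitate attachment? At 200 µM there is plenty available, but to erase the contrast it would have to survive TRIzol, column washes and denaturing electrophoresis in amounts rivalling the covalent label. Those steps strongly disfavour noncovalent binding, and B receives the same dye, so any residue would show there too. Leftover methylene blue, which also fluoresces in the far red, faces the same cleanup and, being cationic, runs away from the RNA once released.

I also wonder whether ten minutes is enough for the click. With a rough rate constant of 0.3 to 1 per molar per second, I estimate that about 4 to 11 percent of the DBCO reacts, perhaps more at 50 °C. That is incomplete, but even one dye per ten thousand nucleotides would put about 0.3 picomoles in each microgram of RNA, which a scanner should readily detect.

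I therefore expect A to show clearly stronger Cy5 fluorescence in all three preparations, following the fragmented RNA smear, with B at or near background. Ethidium bromide should show broadly similar smears in both. That pattern would support covalent attachment of clickable DBCO, although many handles may remain unreacted.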